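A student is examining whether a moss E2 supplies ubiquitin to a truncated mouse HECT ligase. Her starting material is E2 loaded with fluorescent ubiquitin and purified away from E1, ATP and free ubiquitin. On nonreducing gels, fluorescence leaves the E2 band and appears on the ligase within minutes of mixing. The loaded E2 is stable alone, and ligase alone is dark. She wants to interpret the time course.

Begin with where the signal can originate. In a complete enzyme mixture, product equals ubiquitin delivered by E2 plus ubiquitin arriving by any other route that E2's presence encourages. Omitting E2 erases both terms, which is why such mixtures need a dead mutant and a charging test.

Here, E1 and free ubiquitin are absent, and all label starts on the E2, so the second term is zero. Therefore, the fraction transferred equals ligase-bound fluorescence divided by initial E2-bound fluorescence, after background subtraction. She can plot that against time and report transfer directly.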